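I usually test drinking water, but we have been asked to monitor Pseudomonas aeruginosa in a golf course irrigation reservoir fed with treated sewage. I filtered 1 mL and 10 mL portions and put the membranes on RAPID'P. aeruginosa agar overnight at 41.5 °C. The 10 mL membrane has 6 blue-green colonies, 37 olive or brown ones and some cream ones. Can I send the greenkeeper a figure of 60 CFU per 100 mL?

That figure could be far too low. In treated effluent, most P. aeruginosa colonies on this agar are brown-tinged, while purely blue or green ones are mostly other organisms. You therefore have 43 candidates.

They need confirming, because some background bacteria grow on a membrane yet cannot grow in contact with the agar beneath it.

1. Restreak all 43 directly on RAPID'P. aeruginosa agar, up to eight per plate.
2. Incubate at 41.5 °C for 21 ± 3 hours.
3. Count the streaks that regrow blue, green, brown or a mixture.
4. Multiply by ten to convert your 10 mL count to CFU per 100 mL.

With effluent, expect about a quarter to fail while almost every true P. aeruginosa regrows. Six plates and one more day remove most false positives, though a few will remain.

The evidence for these proportions is limited, and storage may change your flora. For the first few membranes, also subculture every colony on non-selective agar and identify it by MALDI-TOF, so you know what you are discarding.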